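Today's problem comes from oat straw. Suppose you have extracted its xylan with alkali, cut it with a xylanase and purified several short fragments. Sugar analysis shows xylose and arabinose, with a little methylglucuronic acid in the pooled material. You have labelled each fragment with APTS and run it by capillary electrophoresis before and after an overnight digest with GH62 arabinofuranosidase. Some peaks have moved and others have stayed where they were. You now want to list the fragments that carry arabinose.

A xylan specialist would notice that every stationary peak has been tested with GH62 alone. It is tempting to call those fragments arabinose-free. But GH62 can leave a perfectly ordinary single arabinose in place when the next xylose carries another arabinose or a glucuronic acid, perhaps because that neighbour gets in the way. Even a day with plenty of enzyme may not help. Your list would then omit precisely the fragments with clustered side chains.

So what should you do? First, take each candidate structure and ask three things about every side chain. What is its linkage? Does another sugar cap it? Is either neighbouring xylose substituted? Predict cleavage for isolated, uncapped arabinose. For crowded arabinose, predict no shift and little or no free sugar.

Second, and this is the part to remember, digest separate aliquots with GH62 and with GH51, which can remove crowded arabinose. Give each enzyme a known substrate with isolated arabinose too, so that you know it is active.

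Third, compare both digests with the undigested fragment, because branched sugars do not migrate by sugar count. If both enzymes move the peak, think of isolated arabinose. If only GH51 does, think of crowded arabinose. If neither does, arabinose may be absent or capped. Try a GH3 xylosidase known to remove xylose caps, remembering that crowding might stop it as well.

Finally, check that the fully debranched product runs with the expected linear standard, and establish positions and linkages by tandem mass spectrometry or NMR. Resistance alone proves neither.

I should warn you that the evidence is qualitative, covers one enzyme from each family on short, alkali-treated grass fragments, and has had mixed support from other laboratories. Try your own enzymes on known isolated and adjacent substitutions before you write that list.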